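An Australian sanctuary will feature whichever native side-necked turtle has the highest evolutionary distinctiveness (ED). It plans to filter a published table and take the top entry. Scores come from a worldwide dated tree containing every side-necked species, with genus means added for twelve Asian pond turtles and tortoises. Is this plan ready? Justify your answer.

Answer. Pruning to one country could exaggerate distinctiveness, but these scores were calculated globally.

The table does mix calculated values with ones copied from other cases, and copies can reflect their sources more than their subjects. Genus means may inflate ED by around 40%, handing an imputed species an unearned place. Since labs report mixed outcomes, imputed contenders should be checked by recalculation on complete dated trees.

Here there are no such contenders. The twelve scores may well be wrong, but they belong to ineligible species, and adding them changes nobody else's value. Every candidate's score comes from the tree, with all its side-necked relatives present. The sanctuary should filter the table and feature the leader as planned.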